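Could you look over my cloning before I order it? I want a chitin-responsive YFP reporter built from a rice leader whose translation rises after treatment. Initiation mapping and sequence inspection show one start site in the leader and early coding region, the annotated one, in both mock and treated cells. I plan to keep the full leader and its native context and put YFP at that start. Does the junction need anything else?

Your direct fusion is appropriate. Extra junction engineering matters when a leader switches between two nearby starts and the first serves as an out-of-frame decoy. Resting ribosomes can scan past that decoy, which calls for a strong Kozak context plus about 15 spacer nucleotides. Your leader uses a single start under both conditions, so there is no decoy to reinforce. Keep the native context and fuse YFP in frame as planned. Then measure protein and mRNA after mock and chitin treatment to confirm that the leader carries the translational response.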